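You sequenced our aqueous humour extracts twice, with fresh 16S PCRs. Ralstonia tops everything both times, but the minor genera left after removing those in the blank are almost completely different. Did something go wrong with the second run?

Probably not. Ralstonia is a classic reagent contaminant, abundant enough to reach every PCR. Minor contaminants, at a copy or fewer per reaction, get pipetted in by chance, so they change between runs and often miss the blank.

1. Compare read depth and controls between runs. A failed positive control or much lower depth would suggest a real run problem.
2. If Ralstonia also dominates replicate PCRs of the blank, use it as a yardstick in each unfiltered sample. Omit taxa below roughly a fifth of its abundance. Pursue those between that and Ralstonia only if they're absent from all blanks and recur in the same extract.
3. Run 16S qPCR on the extracts and several extraction blanks, then confirm any candidate with targeted PCR, ideally on fresh material.

If nothing passes and loads match the blanks, I'd report no bacterial signal distinguishable from background and skip a third run.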